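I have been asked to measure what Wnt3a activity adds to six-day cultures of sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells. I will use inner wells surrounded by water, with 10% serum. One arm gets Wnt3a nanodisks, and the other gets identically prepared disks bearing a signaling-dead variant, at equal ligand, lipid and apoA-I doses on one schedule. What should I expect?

Evaporation comes to mind first, but the water border takes care of that.

The ligand rides on a carrier, and delivery can have consequences of its own. In prime editing, merely bringing the DNA-nicking enzyme to a gene can lower its protein, for unknown reasons, inflating apparent editing. Here, empty disks can raise total and LSK counts without detectable β-catenin stabilization, despite HDL's suppressive reputation, so a buffer comparison would flatter Wnt3a.

That error requires one arm to have carrier that the other lacks. Mine receive the same amount and differ only in whether the ligand signals.

I expect active Wnt3a probably to yield more LSK cells, and any reproducible difference belongs to its activity. I will run the two arms as planned, multiply viable counts by LSK fractions, and compare them within each independent sort.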